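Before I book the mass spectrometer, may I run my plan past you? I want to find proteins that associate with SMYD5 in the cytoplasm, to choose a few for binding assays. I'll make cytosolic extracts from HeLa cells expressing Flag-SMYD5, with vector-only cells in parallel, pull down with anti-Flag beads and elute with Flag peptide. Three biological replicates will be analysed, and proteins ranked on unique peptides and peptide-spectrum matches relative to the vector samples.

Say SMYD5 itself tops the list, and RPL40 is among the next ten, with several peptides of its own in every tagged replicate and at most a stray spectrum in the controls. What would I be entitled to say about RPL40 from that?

The obvious reading is that RPL40 associates with SMYD5 in the cytosolic extract. What gives me pause is that ribosomal proteins are abundant and turn up in many pull-downs just by sticking to the beads or antibody. If that were happening here, though, RPL40 should also appear in the vector samples, which have the same ribosomes, beads and elution. You would have several peptides in all three tagged replicates against at most a stray spectrum. Flag peptide elution also leaves much of the bead-bound background behind, and RPL40 is only 52 residues long, so its size does it no favours in a ranking based on counts.

Background binding is therefore a poor explanation, and the first reading holds. You could say that RPL40 reproducibly and specifically co-purifies with Flag-SMYD5 from HeLa cytosolic extracts. Whether the contact is direct or through a larger complex is what your binding assays will establish, and RPL40 would deserve a place on that shortlist. I'd book the instrument.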